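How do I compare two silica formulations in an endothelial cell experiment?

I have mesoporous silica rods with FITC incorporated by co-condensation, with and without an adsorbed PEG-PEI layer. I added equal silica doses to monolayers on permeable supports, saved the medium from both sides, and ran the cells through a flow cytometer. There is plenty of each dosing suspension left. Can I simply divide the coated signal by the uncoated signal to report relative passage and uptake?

No, because those ratios mix particle amount with particle brightness. In neutral buffer, PEG-PEI can lower the emission of these particles by a factor of roughly 5 to 20. You might expect a cationic layer to repel protons and brighten fluorescein, but surface charge does not reveal what the dye experiences inside. PEI may trap protons and create acidic surroundings, although quenching by amines and dye loss remain possible. The range is only a tentative guide and may not fit your buffer or polymer loading, so proceed as follows.

1. Prepare a bare control that undergoes the same incubation and washes as the coated rods. Keep the supernatants and check them for escaped dye.
2. Read both formulations at equal silica concentration, choosing a single gain that keeps both on scale. Relative brightness is R = (coated − blank)/(bare − blank).
3. Dilute each dosing suspension into the medium used for your samples, giving each formulation its own standard curve. Include medium blanks.
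4. Add NaOH to a final 1 M in every sample, standard and blank, and rock overnight. Together with the separate curves, this is the essential step, since it dissolves the rods and puts all the fluorescein in a common alkaline solution.
5. Read everything together at about 490 nm excitation and 520 nm emission. Concentration equals (signal − blank)/slope, with the slope for that formulation.
6. Digest the suspensions from step 2 and recalculate R. If it approaches 1, the dye's environment was probably responsible. A persistent shortfall suggests dye loss.

Bear in mind that a weak signal beneath the monolayer could be free label, because digestion counts all dye.

Do not turn the cytometry data into an uptake ratio, even after dividing by R, as intracellular pH alters brightness again. If the dimmer rods give brighter cells, that supports greater uptake qualitatively. Confirm it with a pH-insensitive label or a label-free measurement.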